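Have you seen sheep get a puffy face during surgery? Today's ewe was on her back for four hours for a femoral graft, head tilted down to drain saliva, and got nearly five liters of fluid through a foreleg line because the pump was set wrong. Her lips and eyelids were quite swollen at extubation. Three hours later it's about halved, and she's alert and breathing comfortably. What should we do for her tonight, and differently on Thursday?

Facial edema is well recognized in sheep kept head down, and the extra fluid will have added to it. Halving in three hours is reassuring, and I'd expect it to be mostly gone by morning.

Tonight, stop IV fluids, keep her standing or sternal, and offer water and raised hay. Continue analgesia and tell the duty vet about the overload. Check breathing, lung sounds, urination and the grafted leg hourly for about four hours, then every two to four hours if she keeps improving. She doesn't need a diuretic now. Stridor, labored breathing, crackles, froth, dullness or returning swelling means calling the vet immediately and giving oxygen. Pulmonary edema would warrant furosemide at 0.5 to 1 mg/kg IV, while an obstructed airway may need reintubation.

On Thursday, keep the table level and pad under the poll so the head is near heart height, with only the muzzle sloping down for drainage. Check that the tube tie is not constricting. Run crystalloid at about 5 mL/kg/hour, or 1.2 liters over four hours for a 60 kg ewe. Have someone verify the pump, log the volume half-hourly and hang only one-liter bags to limit any error. If the face swells again, confirm that air passes around the deflated cuff before extubating her sternal and swallowing.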